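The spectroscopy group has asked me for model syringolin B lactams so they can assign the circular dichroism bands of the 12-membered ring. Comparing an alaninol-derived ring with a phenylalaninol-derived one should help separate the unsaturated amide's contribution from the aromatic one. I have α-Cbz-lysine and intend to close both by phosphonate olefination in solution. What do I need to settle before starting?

First I must put 2,4-dimethoxybenzyl (Dmb) on lysine's ε-amine, using the corresponding benzaldehyde and NaBH₃CN, and only then phosphonoacetylate. That turns a closure of roughly 20–60% into one of 80–90%.

Alkylating the amino alcohols might look equivalent, but it puts Dmb on the amide adjacent to the aldehyde. My phenylalaninol chain, for one, would then sit there uncyclized.

Dmb and Cbz would both add unwanted UV absorption, and warm TFA/thioanisole removes them together after closure. I'll set up the lysine reductive amination tonight, with enough for both models.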